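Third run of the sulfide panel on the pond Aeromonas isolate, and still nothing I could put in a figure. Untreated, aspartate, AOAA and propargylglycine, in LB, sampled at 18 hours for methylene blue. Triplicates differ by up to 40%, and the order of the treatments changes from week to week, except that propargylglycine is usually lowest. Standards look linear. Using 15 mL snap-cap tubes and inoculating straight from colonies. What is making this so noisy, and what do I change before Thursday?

My best bet is that the tubes are losing sulfide and aerating unevenly. Snap caps seal inconsistently, and by 18 hours you are measuring whatever has escaped evaporation and oxidation. Linear standards don't test for those losses.

For Thursday, I'd change these, in order of importance:

1. Use gas-tight screw-cap or septum vials with identical fills, one per time point. Inject zinc acetate to about 1% final, plus enough NaOH to make it alkaline, and mix before opening. Assay the whole suspension, since zinc sulfide settles.
2. Start every treatment from one overnight culture diluted to OD600 0.05, because colonies give uneven inocula. Use three independent overnights for biological replicates.
3. Add 1 mM fresh cysteine to a single batch of LB, whose own cysteine supply varies. Use fresh, neutralized inhibitor stocks.
4. Sample at about 3 and 6 hours, recording OD in parallel vials. Spin after color development and read at 670 nm.

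Beforehand, run three untreated cultures each way, alongside sterile LB spiked with sulfide. Poor or scattered spike recovery points to handling, while tight spikes with scattered cultures point to growth.

If variation stays above about 15%, assay washed cells in buffer with cysteine for an hour. Propargylglycine may well be a real effect, so keep it in any pilot.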